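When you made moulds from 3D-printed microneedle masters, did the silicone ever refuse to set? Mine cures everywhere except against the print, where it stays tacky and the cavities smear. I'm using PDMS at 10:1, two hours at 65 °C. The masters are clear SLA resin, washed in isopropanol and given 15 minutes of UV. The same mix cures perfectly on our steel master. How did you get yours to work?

This is almost certainly cure inhibition, a common problem with SLA masters. Leftover photoinitiator and monomer poison the platinum catalyst in PDMS, and your steel control shows that the mix is fine.

Start with a fresh print, since tacky silicone is hard to remove. Wash it twice in clean isopropanol, dry it fully and give it 30 to 60 minutes of UV, turning it partway. Then bake it at 120 °C for two hours if the resin tolerates that, or at 60 to 70 °C for 24 to 48 hours. Try a spare first, because fine tips can warp, and keep uncured PDMS out of the oven meanwhile.

Before casting a whole mould, cure a drop of PDMS on the treated spare. If the underside is tacky, bake for longer. Once it peels cleanly, cast and degas as usual, then cure overnight at 65 °C.

If the resin still inhibits, have the master coated with 1 to 2 µm of parylene C, which seals it with little loss of sharpness. Silanisation helps release but is a less dependable barrier.

Failing that, make a first mould in tin-catalysed silicone, which resists this inhibition. Cast an epoxy replica, cure and wash it thoroughly, and use that as your PDMS master after the same drop test.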